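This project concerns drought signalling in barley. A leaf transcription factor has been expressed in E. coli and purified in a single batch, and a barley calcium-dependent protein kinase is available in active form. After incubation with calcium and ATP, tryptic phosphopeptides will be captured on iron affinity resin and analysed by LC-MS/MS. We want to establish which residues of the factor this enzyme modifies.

Design. Four complete reactions will be paired with four containing factor, calcium and ATP but no kinase. Each will receive equal β-casein before digestion and undergo the same enrichment, acquisition and search. Kinase-free samples will be injected first.

Rationale. Accepting every confident identification could overcount targets substantially, because enrichment exposes traces of phosphorylation that may come from the bacterial host, contaminating enzymes or carryover. Experience varies among laboratories, so we will measure this background in our own material. Replication is essential because it appears intermittently. A site detected with probability p escapes n independent controls with probability (1 − p)^n, or about 20% for p = 1/3 and four controls.

Analysis. We will pool all peptides covering each residue and tabulate detections by condition. Peak areas will be extracted from every run, identified or not, and divided by the casein signal.

Decision rule. A residue counts as kinase-dependent only if it rises reproducibly above the controls, beyond replicate variation. Uncertain increases remain provisional, and unchanged sites stay unattributed. Control values will accompany every reported site.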